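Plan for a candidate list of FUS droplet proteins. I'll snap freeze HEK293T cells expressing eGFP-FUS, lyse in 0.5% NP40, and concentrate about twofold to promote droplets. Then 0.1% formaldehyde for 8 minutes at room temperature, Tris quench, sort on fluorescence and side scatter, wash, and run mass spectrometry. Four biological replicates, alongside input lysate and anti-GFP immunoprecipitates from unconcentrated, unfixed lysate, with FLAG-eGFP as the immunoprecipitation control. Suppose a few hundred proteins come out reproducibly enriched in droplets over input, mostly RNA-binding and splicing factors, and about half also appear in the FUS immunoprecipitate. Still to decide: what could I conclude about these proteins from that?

These are good candidate FUS droplet components: they reproducibly partition into droplets in lysate, and they are mainly RNA-processing proteins.

Could fixation or mixing after lysis have created the list? Brief 0.1% formaldehyde mostly links molecules already in contact, and enrichment over input argues against capture by abundance alone. About half also associate with FUS without fixation or concentration. Both preparations allow mixing after lysis, which would matter for claiming association in living cells, but a candidate list makes no such claim.

The shared half are likely FUS partners, directly or through RNA. The rest may prefer the condensed state or have escaped the immunoprecipitation. I'll take representatives of both into cell imaging.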